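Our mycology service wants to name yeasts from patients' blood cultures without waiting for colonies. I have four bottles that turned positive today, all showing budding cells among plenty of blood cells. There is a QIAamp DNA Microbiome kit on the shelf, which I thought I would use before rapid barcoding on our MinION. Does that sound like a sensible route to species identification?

I would switch kits, because yours depletes host DNA and can yield impure material that destroys pores. Positive broth is typically about two-thirds microbial sequence already, which caps the benefit near 1.6-fold. Extract 1–1.5 mL as it comes, using BiOstic Bacteremia with its bead beating and inhibitor removal. An A260/230 below 2.2 calls for a 1.8× AMPure XP cleanup and another reading. Withhold extracts that stay low, and filter human reads computationally. Yeasts may enrich less than bacteria, so measure your human fraction and reconsider only if it limits coverage.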